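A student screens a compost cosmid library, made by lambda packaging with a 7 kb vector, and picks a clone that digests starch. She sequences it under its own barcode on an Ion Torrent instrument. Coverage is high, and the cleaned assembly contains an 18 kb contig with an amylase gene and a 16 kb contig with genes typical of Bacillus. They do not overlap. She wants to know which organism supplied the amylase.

Question 1. Most people would first add the lengths, find a normal 34 kb, and treat the contigs as one Bacillus insert with a gap. Why is that unsafe?

Answer. Ligation can also create a circle running vector, first insert, vector, second insert. Short reads merge the identical backbones, and vector removal erases the clue. Lambda packages roughly 38 to 52 kb in total, so both 41 kb with one backbone and 48 kb with two would fit. The amylase could therefore come from an unrelated organism.

Question 2. How should she determine the structure?

Answer. She should work from a restreaked colony, because two mixed clones can mimic a double construct. In untrimmed reads, she counts the contig ends adjoining vector, expecting two for one interrupted insert and four for two inserts. She then divides median vector depth by median insert depth, expecting about one or two, respectively. Coverage bias makes that ratio only suggestive, and pooling without barcodes would invalidate it. Both checks rest on geometry and have not been validated.

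The decisive step is to assemble the whole circle from long reads, keeping the vector. Reads must cross each complete backbone and reach unique sequence on both sides. Finally, she digests with an enzyme that cuts once per backbone and nowhere else. One fragment indicates an ordinary cosmid and two indicate a double construct, with sizes summing to the assembled length.

Question 3. What may she conclude?

Answer. For now, she reports two contigs of unknown linkage, representing either one interrupted insert or separately cloned fragments. Gene order within each remains useful. If reads or a sequenced PCR product join them without vector, she has one insert. If vector separates them, she classifies each independently, treats edge genes as possibly truncated, and subclones the amylase gene to test whether it explains the activity.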